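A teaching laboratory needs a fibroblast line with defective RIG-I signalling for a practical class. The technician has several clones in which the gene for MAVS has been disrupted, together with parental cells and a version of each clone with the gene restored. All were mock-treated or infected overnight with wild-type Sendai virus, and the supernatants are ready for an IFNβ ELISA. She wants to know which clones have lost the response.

The right test follows from how the interferon is made. RIG-I recognises Sendai RNA and engages MAVS, after which the signal spreads through several adaptors to IRF3, IRF7 and NF-κB.

If a deleted protein carries only part of that signal, the remaining routes can still produce interferon. Wild-type Sendai may then give equal readings in both genotypes, although the evidence for this is limited to one adaptor in mouse fibroblasts. Dismissing such a protein would call for antagonist-deficient strains, unrelated stimuli and separate measurements of each branch.

These clones, however, target MAVS, which acts before the routes divide. Its loss cuts off all of them, and wild-type Sendai readily reveals it. The planned ELISA is therefore sufficient.

1. Run all supernatants with an IFNβ standard curve, diluting any that exceed its range. Convert absorbances to concentrations and multiply by the dilution factor.
2. Check that infected parental cells read well above their mock controls, since a blank clone means little unless the stimulus worked.
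3. Subtract each line's mock value from its infected value to obtain induced IFNβ.
4. Calculate the percentage response remaining as 100 × induced IFNβ in the clone ÷ induced IFNβ in the parent. Where a reading falls below the quantification limit, report an upper bound.
5. Confirm comparable cell numbers and viability, because sparse or dying cultures also secrete little.
6. Check that restoring MAVS brings the response back, which ties the defect to the intended gene.
7. Repeat the comparison independently, and choose a clone that stays near background and is consistently rescued.

If a clone still responds strongly, check its genotype and blot for MAVS, since incomplete disruption or a mixed population is the likely explanation. A clone that passes these steps can go into the class without testing further viruses.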